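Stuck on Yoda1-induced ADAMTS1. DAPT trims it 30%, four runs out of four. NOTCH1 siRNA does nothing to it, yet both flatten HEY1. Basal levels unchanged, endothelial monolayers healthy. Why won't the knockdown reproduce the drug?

My best bet is that DAPT weakens the Yoda1 stimulus itself. At 10 µM it can cut the endothelial calcium response by roughly a third, which could trim a calcium-dependent transcript while leaving basal expression alone. Both treatments flatten HEY1, so the knockdown is working, and most of the ADAMTS1 induction evidently survives without Notch signalling.

The mechanism is unknown and the effect may vary with cells and timing, so check yours first. Compare Yoda1 calcium responses with DAPT, vehicle and NOTCH1 siRNA at your usual doses and timing, integrating over the sustained phase and using ATP or histamine as a control. If calcium falls, try lowering Yoda1 alone to match it and see whether ADAMTS1 falls too. Don't just subtract percentages, as transcription need not scale with calcium.

The next candidate is another gamma-secretase substrate, since DAPT also blocks processing of NOTCH4, NOTCH2 and many unrelated proteins. Less likely, residual NOTCH1 is enough for ADAMTS1 but not HEY1, or the cells compensate during days of knockdown.

To separate these, give control and NOTCH1 siRNA cells vehicle, DAPT or a chemically unrelated inhibitor such as L-685,458 (1 to 5 µM), each with and without Yoda1. Avoid DBZ, compound E and LY411575 here, as they are related to DAPT. Measure calcium, ADAMTS1 and HEY1, and blot for cleaved NOTCH1 to confirm equal blockade and reveal any left after knockdown.

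If both drugs trim ADAMTS1 in cells with intact calcium responses and no detectable cleaved NOTCH1, suspect another substrate. Knock down RBPJ next: losing the DAPT effect points to another Notch receptor, starting with NOTCH4, while keeping it points outside canonical Notch signalling.

If only DAPT works, it is probably off-target, and I would switch inhibitors. The ADAM10 inhibitor GI254023X at 5 µM suppresses cleavage and appears to spare calcium entry. A DAPT titration from 0.1 to 10 µM helps too, because an effect appearing only well above the dose that flattens HEY1 supports a second target.

If cleaved NOTCH1 persists after siRNA, or you suspect compensation, fall back on a CRISPR knockout or an acute NOTCH1 blocking antibody, respectively. For now, describe the induction as partly DAPT-sensitive, possibly through reduced calcium entry, without calling it Notch-dependent.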